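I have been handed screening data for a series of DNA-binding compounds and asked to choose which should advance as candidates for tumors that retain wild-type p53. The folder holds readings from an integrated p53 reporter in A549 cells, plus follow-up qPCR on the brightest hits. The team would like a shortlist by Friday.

Ranking by brightness assumes that the light reflects p53's work. But intercalators that destabilize nucleosomes can drive this kind of reporter without p53, and at least one does the same to endogenous targets. Even among the qPCR-confirmed hits, I could be selecting for chromatin damage.

What I need most is both readouts from matched wild-type and knockout cells. I will request etoposide alongside, since it damages DNA without stripping histones and its reporter signal should vanish in the knockout. Aclarubicin's should survive. Other groups' results are mixed, so these controls will also show me whether the problem arises in our system.

I want closely spaced doses, because a chromatin response can peak within about a threefold range. After normalizing to cell number, I will calculate both the ratio to vehicle and the difference from it. Knockout can collapse the baseline, making similar ratios hide very different outputs.

Hits that lose their response go on the p53-dependent shortlist. Those that keep it need chromatin and DNA damage assays. Anything I send before then will say that dependence is untested.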